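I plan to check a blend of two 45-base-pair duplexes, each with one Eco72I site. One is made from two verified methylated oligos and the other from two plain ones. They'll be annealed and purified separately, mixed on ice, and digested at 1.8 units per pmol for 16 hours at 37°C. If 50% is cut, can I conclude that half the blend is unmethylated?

You are treating a modification as an all-or-none barrier, which fails whenever some molecules are only partly shielded and their response gets counted with the unshielded ones. With Eco72I, that happens at sites methylated on just one strand. Your conditions cut roughly half of those, whichever strand is marked, so a wholly hemimethylated sample could also give 50%.

That ambiguity needs hemimethylated molecules to be present, though. Each of your strands is paired with a partner of the same status before the stocks meet, and duplexes that long stay paired at 37°C in digestion buffer. You have only unmethylated DNA, which cuts completely, and fully methylated DNA, which stays almost intact.

So yes. Divide the product signal by the total in the lane and report that as the unmethylated fraction, with no correction.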